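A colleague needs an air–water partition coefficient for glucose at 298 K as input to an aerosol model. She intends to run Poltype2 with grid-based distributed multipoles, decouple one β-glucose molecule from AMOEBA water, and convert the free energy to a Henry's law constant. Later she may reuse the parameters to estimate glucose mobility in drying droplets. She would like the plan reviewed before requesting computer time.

Most people would take the generated file as it comes and spend their effort on convergence. The larger issue here is that Poltype2 applies a default factor of 0.7 to hydroxyl oxygen quadrupoles. Glucose's hydration free energy then lands some 4–5 kcal/mol above the commonly adopted −25.5 kcal/mol. Each 1.36 kcal/mol changes partitioning tenfold at this temperature, so the gap amounts to a factor of a thousand or more. I recommend these steps.

1. Identify the scaling actually present by comparing the final quadrupoles with their values before scaling.

2. Prepare files at 0.7 and 1.0. To undo the default, divide all quadrupole components on each hydroxyl oxygen by 0.7. Leave the other parameters alone.

3. Compute hydration with both files, using identical boxes, alchemical windows and gas-phase treatment.

4. Expect approximately −20.5 and −26 kcal/mol, and select 1.0 if that is the outcome. Retain 0.7 if it already reaches about −25, or if 1.0 goes several kcal/mol past the reference.

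5. Convert using K = exp(−ΔG/RT), where ΔG refers to equal molar standard concentrations in both phases and K is the aqueous concentration divided by the gas concentration. The Henry's law solubility, as concentration per pressure, is K/(RT).

6. State which reference guided the choice. A second derivation puts it near −18 kcal/mol, which would argue for scaling. Run the aerosol model with that value too, to see whether its conclusions move.

7. Treat drying droplets separately. Either setting diffuses realistically up to 0.5 mol/kg. By 4 mol/kg, expect glucose to move about five times too slowly with full quadrupoles and about 2.5 times too slowly with scaled ones. Above 0.5 mol/kg, neither should supply mobilities without comparison to experiment.

She should request time for both hydration calculations and, with step 4 confirmed, take the dilute partition coefficient from the 1.0 model.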